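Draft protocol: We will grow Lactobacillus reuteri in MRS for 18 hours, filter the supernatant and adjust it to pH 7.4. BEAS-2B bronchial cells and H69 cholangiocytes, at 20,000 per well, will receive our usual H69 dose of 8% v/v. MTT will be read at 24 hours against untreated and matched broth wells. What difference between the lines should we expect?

Comments: One line's dose is being applied to another. Outside the conditions where an exposure is tolerated, damage can imitate a biological distinction. Yeast that cope with sorbitol alone, for instance, often die when pheromone is added too, for reasons unknown, and the dead resemble a separate signalling population.

Expect BEAS-2B to fall much further than H69, suggesting selective bacterial toxicity even if there is none. MRS itself can halve their signal at about 3% in a day, whereas H69 needs some ten times more. At 8%, the matched control will be too damaged to serve as a denominator. Revise as follows.

1. Mix 80 µL of pH-matched broth with 1,920 µL of medium, and halve serially to 0.0625%. Dilute supernatant identically.
2. Find each line's highest broth dose that retains 90% viability. For BEAS-2B it may be below 1%.
3. Compare supernatant-to-broth ratios only at doses both lines tolerate.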